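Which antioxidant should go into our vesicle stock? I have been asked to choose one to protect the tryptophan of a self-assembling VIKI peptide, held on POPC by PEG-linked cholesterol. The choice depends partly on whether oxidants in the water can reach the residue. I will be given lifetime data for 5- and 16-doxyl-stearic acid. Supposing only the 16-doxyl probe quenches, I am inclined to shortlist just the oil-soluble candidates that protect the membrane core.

I should keep the water-soluble candidates and draw no depth from those lifetimes. This conjugate's tryptophan responds only to the deeper probe in POPC despite being at least partly exposed, so my shortlist would rest on unproven burial.

I will get acrylamide slopes from I0/I = 1 + Ksv[Q] and emission spectra, both with and without vesicles, and verify binding through a falling di-8-ANEPPS excitation ratio. I expect vesicles to spare most of Ksv and shift emission red. With that evidence of water contact, I will include aqueous antioxidants in the storage trial.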